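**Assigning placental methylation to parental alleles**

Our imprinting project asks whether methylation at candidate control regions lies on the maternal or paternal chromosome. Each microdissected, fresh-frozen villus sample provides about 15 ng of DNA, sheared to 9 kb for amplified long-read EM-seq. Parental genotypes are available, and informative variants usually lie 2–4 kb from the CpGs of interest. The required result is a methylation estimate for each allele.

Allele estimates need many independent molecules spanning both variant and CpGs. Routine denaturation at 85 °C in 20% formamide appears to leave fewer, probably through strand breakage, and further amplification cannot replace them.

1. Recover all the TET2/BGT-protected, bead-cleaned DNA in 6.6 µL and add 13.4 µL formamide. A two-thirds concentration lets the strands separate with less heat.
2. Heat for 10 minutes at 80 °C and chill promptly. This should keep more variants connected to their CpGs.
3. Deaminate in 100 µL without prior purification, since APOBEC remains active in the diluted formamide.
4. Purify, amplify with uracil-tolerant, long-range KOD One, and remove short products, which seldom span both sites.
5. Check the unmethylated spike-in, because incomplete conversion can make an unmethylated allele look partly methylated.
6. Deduplicate before assigning alleles, so each molecule counts once. Avoid variants that conversion makes ambiguous.

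The gain in complexity is not firmly established. Confirm it by preparing spare DNA both ways with equal cycles and counting unique spanning reads at equal depth.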